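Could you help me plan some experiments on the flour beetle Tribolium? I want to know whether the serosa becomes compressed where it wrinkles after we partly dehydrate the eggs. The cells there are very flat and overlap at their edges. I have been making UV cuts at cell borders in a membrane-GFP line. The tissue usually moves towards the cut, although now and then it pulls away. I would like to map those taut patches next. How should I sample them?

First establish that the patches are taut. In thin, overlapping cells, a shot at a border can also strike an underlying nucleus, which membrane-GFP will not directly reveal. In the fly amnioserosa, such hits are associated with outward movement in otherwise inward-moving tissue. That correlation may not carry over to beetles, so check it as follows.

1. Add a red histone marker, and make pilot cuts to see how far damage extends.
2. Take a stack through the nuclei immediately before every shot. Keep at least that distance from all of them, including those of adjacent cells.
3. In a separate group of eggs, deliberately cut borders that overlie nuclei.
4. Repeat the stack, and have a colleague score nuclear damage without knowing which way the tissue moved.
5. Measure displacement at about five seconds, and tabulate direction for hit and spared nuclei separately.

If borders still pull apart with nuclei spared, your map is worth making. Until then, describe the existing outward cases as unexplained and possibly caused by the cut itself.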